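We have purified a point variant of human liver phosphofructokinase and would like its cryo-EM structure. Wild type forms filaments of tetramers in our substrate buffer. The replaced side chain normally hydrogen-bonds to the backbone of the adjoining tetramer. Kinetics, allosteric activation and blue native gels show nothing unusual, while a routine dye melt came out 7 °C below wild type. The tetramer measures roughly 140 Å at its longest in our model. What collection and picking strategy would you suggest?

Two details in your message matter more than the rest: the side chain helps join tetramers, and the protein melts early. Together they make isolated tetramers the sensible starting assumption. It would be natural to go straight to filament tracing given your kinetics and gels, but an enzyme that works as a tetramer can pass those tests and still be almost entirely unpolymerized once frozen.

Begin by viewing the substitution in the filament structure. Check which bonds it removes and whether nearby residues rearrange during assembly.

Next, repeat the melt with both proteins side by side in the grid buffer, including a known filament-deficient mutant if one is available. Variant minus wild type currently gives a ΔTm of −7 °C. Take that as a caution and no more, because a loosened fold would also lower it. A preheating activation assay is only worth adding for enzymes whose autoinhibition is released by heat.

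The decisive choice is the picker. Use blobs matched to a single tetramer, and extract in a box of about 210–280 Å, which is 1.5–2 times your 140 Å. Pick again at a larger size to catch two joined tetramers. Do not impose helical symmetry on either set.

At screening, read the raw micrographs and run 2D classification without references. Tracing earns a place only when filaments actually show up. Freeze wild type with concentration and buffer matched, so that their absence means something. If the cause remains unclear, try several concentrations or mass photometry to help tell feeble association from grid damage.

Finally, test every substrate or effector mixture for precipitation, and screen each separately, since ligands can change assembly.

I am extrapolating from a small amount of imaging on a different enzyme. Your variant may still polymerize, and whatever the grids show will not establish its behavior in cells.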